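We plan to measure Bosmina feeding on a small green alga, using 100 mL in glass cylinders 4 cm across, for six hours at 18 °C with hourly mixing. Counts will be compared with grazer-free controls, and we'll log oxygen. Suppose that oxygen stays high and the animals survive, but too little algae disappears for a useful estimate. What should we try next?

Your animals will be feeding in a space that extends mostly upward. Wherever a measurement relies on an animal's activity, a weak signal can mean that the apparatus discourages that activity, even though the water is perfectly healthy.

Your water will stand about 8 cm deep, twice its diameter. Daphnia and Moina rest more and swim more slowly in taller vessels, probably owing to time spent climbing against gravity. Whether Bosmina does so needs testing. If it does, simply adding animals or hours could give you a precise measurement of a depressed rate, which you might take as typical of the species.

I would try shape first, because in those other cladocerans a lower ratio of depth to diameter gives higher clearance at the same volume. Put 100 mL in dishes 7.5 cm across, giving about 2.3 cm of water and a ratio of 0.3. Run them beside the cylinders, with six grazed vessels and six controls each, and equal animals, food and mixing. If shape matters, the dishes should show more clearance while oxygen and control counts match. Then keep one ratio throughout, and report it with your rates.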